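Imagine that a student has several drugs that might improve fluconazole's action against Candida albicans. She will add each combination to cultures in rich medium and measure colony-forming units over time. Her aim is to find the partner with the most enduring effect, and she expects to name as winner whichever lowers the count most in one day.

Question 1. Why might she name the wrong winner?

One day's killing does not establish what happens afterward. Paired with fluconazole in rich medium, cyclosporin A and brefeldin A reduce counts to a similar extent by 24 h. At 72 h, however, cells are multiplying in the cyclosporin cultures and remain suppressed in the brefeldin cultures, for reasons that are still unsettled. Speed is not a bad sign either, since all three drugs together kill faster than either pair and keep the culture down. She needs viable counts from the third day.

Question 2. How should she collect and work up the data?

She should start replicates at around 10⁵ CFU/ml, alongside no-drug and one-drug controls, and sample them all at 0, 24, 48 and 72 h, whether cloudy or clear. Washed cells go onto drug-free agar. An undiluted 100 µl portion sets a detection limit of 10 CFU/ml, and a generous dilution series keeps late growth countable.

Net kill equals log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 72 h), with three logs counting as fungicidal by convention. If no colonies appear, she substitutes the limit, so a start of 10⁵ would give at least four logs of kill, without proving sterility. If colonies do appear, rebound equals log₁₀(CFU/ml at 72 h) − log₁₀(lowest CFU/ml), which she weighs against differences among replicates.

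Question 3. What should she decide from the results?

Her winner at these doses is the partner with the lowest 72 h count, and all undetectable combinations share that place. The 24 h figures are reported separately. For any culture that rebounds, she should expose survivors and the parent strain to fresh drugs at the original doses and cell density. If the survivors die again, drug loss or temporary adaptation is likely, and she should try redosing first. If they grow while the parent dies, resistance or lasting adaptation is likely, and she should try another partner.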